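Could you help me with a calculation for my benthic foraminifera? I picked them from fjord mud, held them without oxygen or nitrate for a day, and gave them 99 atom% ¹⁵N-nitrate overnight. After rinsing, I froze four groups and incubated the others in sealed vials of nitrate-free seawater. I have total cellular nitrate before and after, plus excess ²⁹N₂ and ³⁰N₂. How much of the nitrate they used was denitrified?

Most people would divide the ¹⁵N in the gas by the nitrate lost, treating the store as 99% labeled. But a day of starvation may leave plenty of fjord nitrate inside the cells, and rinsing cannot reach it. Its consumption registers in your nitrate assay without adding excess ¹⁵N to the gas. If it makes up half the store, complete denitrification will look like half.

Your frozen groups can settle this. Extract them by repeated freezing and thawing, and correct for nitrate in adhering water. Measure total nitrate and ¹⁵N-nitrate in each extract, then calculate f = ¹⁵N-nitrate / total nitrate. Do not borrow a value, because emptying times vary among organisms.

Using the increases over the incubation, calculate:

Denitrified share = (excess ²⁹N₂ + 2 × excess ³⁰N₂) / (f × total nitrate lost).

Carry the uncertainty in f into the answer. The formula requires constant f, so confirm that the medium supplied no nitrate and that recovery does not significantly exceed 100%. Look for another sink only if a shortfall survives this calculation.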